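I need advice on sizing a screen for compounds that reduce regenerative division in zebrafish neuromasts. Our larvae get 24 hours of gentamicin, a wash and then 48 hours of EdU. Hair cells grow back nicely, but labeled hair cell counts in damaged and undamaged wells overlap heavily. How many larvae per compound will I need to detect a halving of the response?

Most people would add larvae, but replication cannot recover a response the label missed. Precursors probably copy their DNA during the day in gentamicin, before your EdU arrives. Give 500 µM EdU together with 200 µM gentamicin for 24 hours, with EdU-only controls, then chase for 48 hours in plain medium. Confirm that damage increases labeled hair cells, and size the screen to detect half that increase using the variation between larvae. Evidence for this timing problem is sparse, so include your present schedule in the pilot.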